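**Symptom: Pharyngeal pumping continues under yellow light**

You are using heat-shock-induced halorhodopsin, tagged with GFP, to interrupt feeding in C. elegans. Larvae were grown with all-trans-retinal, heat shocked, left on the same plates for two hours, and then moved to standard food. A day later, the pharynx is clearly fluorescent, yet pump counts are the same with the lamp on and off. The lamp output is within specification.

**Likely cause:** The opsin probably accumulated after the retinal had gone. Worms do not appear to keep a useful reserve. With the silencer Arch, free retinal seems to become insufficient within about 6 hours of withdrawal, while induced activity takes about 12 hours to develop fully. Two extra hours of feeding are unlikely to bridge that gap. Picking brighter animals will not help, because the tag glows without retinal.

**Test:** Move the unresponsive worms onto bacteria containing 500 µM retinal, keep them dark for at least 3 hours, and count pumps again at the same light intensity. If light now slows pumping, missing cofactor is the likely explanation.

**Fix:** Keep the next batch on retinal throughout recovery, and begin testing at 12–24 hours. If you need standard food, postpone the transfer until 24 hours. Arch loaded in this way works for at least another day.

**Caution:** These timings come from limited work on Arch and may differ for halorhodopsin. Check them by running your schedule beside continuously fed and never-fed groups.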